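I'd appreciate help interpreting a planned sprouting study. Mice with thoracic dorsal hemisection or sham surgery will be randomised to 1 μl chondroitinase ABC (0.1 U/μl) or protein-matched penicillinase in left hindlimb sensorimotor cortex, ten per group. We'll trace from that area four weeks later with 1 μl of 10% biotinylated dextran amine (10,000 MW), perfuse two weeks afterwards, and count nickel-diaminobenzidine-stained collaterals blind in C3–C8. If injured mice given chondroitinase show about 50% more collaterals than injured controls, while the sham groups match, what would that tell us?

Since you inject enzyme and tracer at the same site, the first question is whether the treatment changes labelling. The needle, fluid or contaminants in the enzyme could damage corticospinal neurons or reduce their uptake. However, the penicillinase groups share the needle, volume and protein load, and chondroitinase-specific damage should lower counts, including in shams. That fits neither your increase nor your matching sham groups.

The opposite possibility is that digested matrix lets dextran spread further, labelling more neurons or reaching forelimb cortex, whose axons normally branch in the cervical cord. Matrix may still be incompletely restored at four weeks, so this is plausible in principle. But it would have to add about 50% to counts in injured mice while adding nothing in shams given identical injections, which is unlikely. Checking injection sites and expressing collaterals per labelled corticospinal axon above C3 would address any remainder.

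The other materials offer little reason for concern. Penicillinase has no relevant substrate in cortex, and any endogenous biotin or peroxidase background should be shared across groups and look unlike traced axons.

I would therefore read the result as evidence that cortical chondroitinase increases cervical collateral growth from hindlimb corticospinal neurons after injury, without detectably doing so in intact mice. Supported by the injury-by-treatment interaction, it suggests that cortical chondroitin sulphate-rich matrix restrains injury-induced sprouting. It wouldn't establish that perineuronal nets specifically are responsible, since diffuse matrix is digested too, or that the extra collaterals form useful connections.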